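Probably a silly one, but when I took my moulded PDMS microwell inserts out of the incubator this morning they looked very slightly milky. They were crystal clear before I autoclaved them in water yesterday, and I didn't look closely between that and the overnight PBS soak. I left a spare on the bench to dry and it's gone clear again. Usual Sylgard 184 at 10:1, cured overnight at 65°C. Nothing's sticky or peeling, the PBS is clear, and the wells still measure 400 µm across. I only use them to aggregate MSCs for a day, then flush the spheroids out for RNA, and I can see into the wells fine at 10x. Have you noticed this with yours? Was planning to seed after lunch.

Go ahead and seed after lunch. A faint milkiness is a well-known, harmless effect of autoclaving PDMS in water. The silicone takes up a little water when hot, and as it cools that water separates into tiny droplets that scatter light. The overnight PBS soak simply kept it from drying out.

Your spare turning clear on the bench is just the check I'd have suggested, since it shows the haze leaves with the water. Your mix and cure are standard, the wells are still the right size, and there's no tackiness or cloudy PBS to suggest anything else. I wouldn't expect any effect on a day of MSC aggregation or on the RNA.

There's no need to dry or re-autoclave the others. They're actually better kept wet, because dry PDMS microwells readily trap air. Do your usual anti-adhesion treatment if you use one, swap the PBS for warm medium, and glance at the wells for bubbles before adding cells. Firm pipetting or a few minutes in a plate centrifuge will shift any you find.

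If you ever want them crystal clear for photographs, a few hours at 65°C in a sterile, vented container should do it.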